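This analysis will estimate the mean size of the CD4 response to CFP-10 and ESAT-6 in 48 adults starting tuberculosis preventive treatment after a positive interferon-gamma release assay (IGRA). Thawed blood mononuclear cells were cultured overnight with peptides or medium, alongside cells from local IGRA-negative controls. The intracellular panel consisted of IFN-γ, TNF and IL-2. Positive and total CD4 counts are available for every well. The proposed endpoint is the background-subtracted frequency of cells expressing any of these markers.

Subtraction can overstate sensitisation when people are counted as positive on CD154 alone, because that marker's noisy background and non-specific activation can resemble a response. Evidence for this is limited and differs between laboratories. Our panel contains only cytokines, so that concern does not apply to the endpoint, and we will proceed as proposed.

For each adult, we will subtract the cytokine-positive percentage in medium from that with peptides, retain negative differences, and report the mean with its 95% confidence interval. The IGRA-negative controls will provide the routine specificity check.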